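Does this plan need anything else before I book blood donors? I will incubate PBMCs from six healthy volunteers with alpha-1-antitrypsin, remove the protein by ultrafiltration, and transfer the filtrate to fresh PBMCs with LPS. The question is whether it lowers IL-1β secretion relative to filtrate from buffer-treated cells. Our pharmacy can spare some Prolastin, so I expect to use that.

Change the product. Prolastin filtrate does not detectably lower IL-1β, even with protein concentration and buffer matched. The same goes for recombinant or affinity-purified antitrypsin and for oxidized Zemaira. Native Zemaira filtrate takes roughly 25 to 50 percent off release.

Put Zemaira into PBS, avoiding oxidants, and treat the cells at 4 mg/ml in serum-free RPMI for 30 minutes. Filter at 3 kDa, then give fresh cells the filtrate plus 1 µg/ml LPS for six hours. Keep your buffer control and add filtrate from protein incubated without cells. If that one inhibits, deal with carryover first.

Is switching sure to work? No. The effect holds in healthy donors' PBMCs, but consistency between lots is not established, so confirm yours in your first few donors. Chemically reducing Prolastin is a much less certain fix. Free Cys232 is the likely source of Zemaira's activity, yet another feature that oxidation destroys could be responsible.

Book the donors and use native Zemaira, accepting a substitute only after it suppresses release in a side-by-side pilot.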